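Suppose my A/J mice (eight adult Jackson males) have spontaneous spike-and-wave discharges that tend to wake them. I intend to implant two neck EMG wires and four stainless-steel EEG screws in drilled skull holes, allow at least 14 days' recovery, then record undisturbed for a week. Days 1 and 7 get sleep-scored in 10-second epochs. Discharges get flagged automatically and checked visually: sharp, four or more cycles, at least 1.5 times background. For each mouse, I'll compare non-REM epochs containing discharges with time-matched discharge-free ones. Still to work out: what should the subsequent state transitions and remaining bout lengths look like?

Non-REM epochs with discharges should be followed by wake more often than matched epochs, with less continued non-REM and shorter remaining bouts. Expect the excess waking mainly within the next epoch or two, on both days. Test this as eight paired differences, one per mouse.

A discharge that wakes the mouse ends its bout early, which produces both effects. Could screw irritation be generating the discharges? That would take lasting cortical injury, whereas properly seated screws stop at the dura, and acute irritation should settle within the two-week recovery. Both epoch types also share the same implant. It is too unlikely to change the prediction, so the comparison stands as planned.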